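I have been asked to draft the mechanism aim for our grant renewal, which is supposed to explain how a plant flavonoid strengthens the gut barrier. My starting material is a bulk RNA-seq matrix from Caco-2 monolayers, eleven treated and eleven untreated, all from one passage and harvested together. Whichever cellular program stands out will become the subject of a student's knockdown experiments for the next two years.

Before writing anything, I need to know that the winning program really has an excess of responding genes. Monolayers from one passage may behave almost like technical replicates. Variance is μ + αμ², so with a small dispersion α, relative noise keeps shrinking as counts rise. Abundant genes would get huge signal-to-noise values that no label shuffle reproduces, and ordinary GSEA could hand me a mechanism resting on three transcripts.

My first task is thus to get α from edgeR on the unnormalized matrix. My second is to apply median-of-ratios scaling, divide each gene's mean difference by the sum of its two standard deviations, and view those values as boxplots, 1,000 genes at a time, from rarest to most abundant.

Should they fan out all the way up, I'll rank every expressed gene by that signed value and run classic preranked GSEA, permuting gene sets. Size-matched random sets should almost never pass an FDR of 0.05. They cannot expose inflation from co-regulated genes, however, so camera must agree before I commit a student.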